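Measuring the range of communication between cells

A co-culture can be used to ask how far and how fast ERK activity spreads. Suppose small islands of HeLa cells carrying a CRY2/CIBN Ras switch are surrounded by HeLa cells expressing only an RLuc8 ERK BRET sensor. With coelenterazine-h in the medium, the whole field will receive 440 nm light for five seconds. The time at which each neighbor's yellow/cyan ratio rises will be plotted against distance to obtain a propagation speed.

The neighbors are illuminated along with the senders. Although they lack CRY2, this exposure depresses their cyan emission and lifts their ratio, possibly through a temporary change in RLuc8 caused by light-absorbing substrate. Luminescence rebounds within two minutes, but by then distant cells could already have been scored as responders, inflating both range and speed.

Reliable arrival times require a different stimulus. Illuminate at 490 nm through a filter that shuts out 440 nm, beginning with a single 100 ms exposure at 55 µW/cm². This activates CRY2 without the false rise. Verify the senders' response by watching mCherry-tagged CRY2 gather at the membrane.

Then prepare a dish of sensor cells with no senders, since neighbors in a mixed dish may receive real signals. Add substrate and track cyan, yellow and their ratio from before the exposure until three minutes after it. Should the ratio change, cut the dose and recheck both this dish and recruitment. Fit the propagation speed to co-cultures given the 490 nm exposure that triggers senders and leaves the sender-free dish unchanged.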